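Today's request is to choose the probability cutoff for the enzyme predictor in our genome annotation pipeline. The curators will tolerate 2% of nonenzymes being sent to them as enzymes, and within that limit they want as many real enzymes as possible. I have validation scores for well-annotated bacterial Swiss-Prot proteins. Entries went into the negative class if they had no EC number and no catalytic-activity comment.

The quick answer is the 98th percentile of the negative scores. But that depends entirely on the upper tail, which is where enzymes with incomplete records would tend to sit. Nothing in our filter establishes that a protein is noncatalytic.

At any cutoff, the apparent error is (1 − c)f + cs, with f the real error, c the enzyme share of the negatives, and s the share of those flagged. If c were 5% and s were 40%, those enzymes alone would use up the whole allowance. I would raise the cutoff and lose good candidates needlessly. Nor can I correct this by plugging in recall for s, because similar mislabels in training may depress detection.

The cutoff therefore has to wait for an audit.

First, I collect current names, families, EC numbers, reactions, catalytic Gene Ontology terms, qualifiers and cautions for the entire negative class. Retired entries get matched to archived records by exact sequence where available.

Second, I set the scores aside and write rules in a fixed order. Inhibitors, pseudoenzymes and noncatalytic subunits are screened first, so that "protease inhibitor" never counts as a protease.

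Third, I sort entries into enzymes (explicit EC, reaction or catalytic ontology term), likely enzymes (name, family or tentative evidence), nonenzymes (a recognized noncatalytic role and nothing catalytic) and uncertain cases (too little or contradictory evidence). Reading some of each will show which rules need repair.

Fourth, I bring back the scores and list each grade's count, mean probability and fraction flagged at each candidate cutoff. A tail enriched in the enzyme grades would implicate the labels.

Finally, I find the 2% cutoff on supported nonenzymes, then again with uncertain cases added, since the clear cases may flatter the model. The curators get both, with recall and the call rate among all proteins lacking enzyme annotation. I will warn them that homology-based annotations can err along with the predictor.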